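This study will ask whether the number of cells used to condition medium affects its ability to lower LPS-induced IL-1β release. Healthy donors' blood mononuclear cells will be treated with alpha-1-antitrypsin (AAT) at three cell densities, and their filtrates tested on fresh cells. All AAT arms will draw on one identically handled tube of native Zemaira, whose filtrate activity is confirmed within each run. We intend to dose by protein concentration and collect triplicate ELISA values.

Protein concentration is a poor guide to filtrate activity when arms receive different AAT products, or stocks that differ in oxidation. Here they share one tube, handled alike and shown to be active in the same run. Differences between densities therefore cannot come from the preparation, and dosing by protein is sufficient.

Each density will receive 4 mg/ml AAT for 30 minutes in serum-free RPMI, followed by 3 kDa filtration. Each will have a matching PBS-treated control, and one cell-free AAT filtrate will monitor carryover. A fixed number of recipient cells will be cultured in each filtrate with 1 µg/ml LPS for six hours.

We will average the triplicates and take the log ratio of IL-1β in each AAT arm to its density-matched control. A mixed model will treat density as a fixed effect and donor as a random effect. Contrasts will be reported as ratios with 95% confidence intervals. The study will proceed with dosing as proposed.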